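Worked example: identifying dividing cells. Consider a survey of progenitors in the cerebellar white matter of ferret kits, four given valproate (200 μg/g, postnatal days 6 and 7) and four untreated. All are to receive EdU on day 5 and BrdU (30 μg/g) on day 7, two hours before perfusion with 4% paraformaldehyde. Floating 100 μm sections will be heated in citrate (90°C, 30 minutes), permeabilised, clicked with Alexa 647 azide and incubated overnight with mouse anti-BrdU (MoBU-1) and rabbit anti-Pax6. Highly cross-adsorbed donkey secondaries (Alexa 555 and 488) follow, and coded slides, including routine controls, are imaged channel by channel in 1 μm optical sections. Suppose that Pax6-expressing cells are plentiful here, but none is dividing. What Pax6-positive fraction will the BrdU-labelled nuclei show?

I start with what could make a BrdU nucleus look Pax6-positive when no Pax6 cell is dividing. The first candidate is the earlier label. Cells that took up EdU on day 5 have had 48 hours to stop cycling and express Pax6, and many anti-BrdU antibodies would recognise them. MoBU-1, however, is the clone used specifically because it does not appreciably bind EdU. Nor can BrdU itself mark many postmitotic cells, since two hours barely covers G2 and mitosis, against a cycle of roughly 12 to 24 hours.

Next I wonder about signal crossing between channels. To mislead me, leakage would have to approach genuine nuclear staining in brightness. With mouse and rabbit primaries, highly cross-adsorbed secondaries and sequential imaging, I would expect roughly a percent of the true signal or less, and routine controls would expose anything much larger.

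Finally, could neighbouring nuclei overlap? A 100 μm section holds many layers of them, but each is roughly 6 to 8 μm across and spans several 1 μm optical sections. I can therefore separate touching nuclei by their outlines through the stack, leaving only an occasional ambiguous pair.

I expect the Pax6-positive fraction of BrdU-labelled nuclei to be essentially zero in both valproate-treated and untreated kits, with at most a stray miscall. Any EdU-positive, Pax6-positive nuclei would represent cells that were replicating around day 5 and have since stopped, and they should remain BrdU-negative.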